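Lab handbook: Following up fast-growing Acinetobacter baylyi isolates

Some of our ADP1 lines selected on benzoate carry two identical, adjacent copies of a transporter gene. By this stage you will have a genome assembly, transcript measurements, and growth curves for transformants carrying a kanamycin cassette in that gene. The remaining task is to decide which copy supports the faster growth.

1. Locate every insertion before interpreting the curves. Use a primer past the insertion site with an upstream outside primer for the first copy, or a junction-spanning primer for the second. Recovery can favor one copy so heavily that many unchanged transformants never test the other.

2. Verify that both copies remain, because a collapsed duplication changes the comparison.

3. Tally about twelve clones from separate transformations, since colonies from one culture may be siblings. With no hits among n clones, a copy's share has a 95% upper bound of 1 − 0.05^(1/n).

4. Compare both mutant classes if you have them. Otherwise, try an arm anchored in sequence unique to the missing position, since further picking may never succeed. This redesign is unvalidated, so repeat step 1.

5. Assess the missing copy indirectly. Transcript far above twofold suggests unequal copies. Compare reporters with no promoter, the native promoter, and the junction plus promoter, monitoring growth because burden distorts ratios.

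6. Record an unrecovered knockout as untested. Its absence does not establish lethality, and reporters cannot establish necessity.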